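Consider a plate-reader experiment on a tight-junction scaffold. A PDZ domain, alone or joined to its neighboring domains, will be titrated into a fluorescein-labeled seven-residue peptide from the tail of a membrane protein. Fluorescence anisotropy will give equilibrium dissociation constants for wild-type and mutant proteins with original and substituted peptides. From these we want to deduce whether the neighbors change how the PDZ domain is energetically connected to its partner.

Begin with what a titration measures. The quantity G = RT ln Kd is the binding free energy of one construct with one entire probe, including its dye and its cut end.

Let the first index mark the protein mutation and the second the peptide substitution. Four titrations give a coupling:

C = G11 − G10 − G01 + G00.

Any contribution of the probe that is the same in all four complexes cancels. Any contribution that alters how the two mutations interact remains. We must therefore write C(construct, probe). It also follows that two probes with equal G00, meaning equal affinity, need not have equal C.

Now compare constructs:

D(probe) = C(multidomain, probe) − C(isolated, probe).

The probe's influence cancels here only if it is the same in both constructs. One value of D thus answers the question for that exact probe, but cannot show whether the answer carries over to the partner.

The dependence can be large. In kinetic measurements on PSD-95 PDZ3, isolated and multidomain couplings are largely opposite in sign with short dansylated CRIPT, yet weaker and more alike with the natively extended peptide. For a different scaffold and dye this is a possibility to check, and changing instruments removes nothing from the algebra.

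The procedure follows:

1. Make a second probe of about fifteen residues, using the partner's native sequence and the same label.
2. Select a substitution that leaves all four Kd values measurable at both lengths.
3. Titrate identical cycles in both constructs with both probes, which takes twice the wells.
4. Replicate several entire cycles and calculate D(short) and D(long).
5. Combine independent errors in quadrature. Errors of 0.1 kcal/mol in C give about 0.14 in D, so values smaller in magnitude than about 0.3 are unconvincing.

Because extension changes both the residues present and the dye's location, unequal D values cannot identify the cause. Nor do they tell us which map applies in cells. Where D appears with one probe, confine the claim to that probe. Where it persists, assign it to the neighboring domains for the two ligands measured.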